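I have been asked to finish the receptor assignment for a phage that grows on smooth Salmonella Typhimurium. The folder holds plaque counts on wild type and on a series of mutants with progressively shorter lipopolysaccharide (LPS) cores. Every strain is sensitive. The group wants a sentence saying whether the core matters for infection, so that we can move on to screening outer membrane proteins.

Writing "the core is dispensable" could get the answer backwards. Each truncation also strips away O-antigen, which may uncover a protein receptor that the phage cannot reach on wild type. The whole panel could plaque even if normal infection strictly requires a core sugar.

I need a core change that leaves cells smooth. I'll delete waaB, which adds the branch galactose, complement the deletion, and check by silver staining that the O-antigen ladder matches wild type. I'll also make ΔwaaL, which is rough with a complete core.

For plating efficiency, I'll divide titres on smooth mutants by the wild-type titre, and titres on truncations by the ΔwaaL titre. I'll measure adsorption even where plaques look normal, since they can conceal poor attachment. Starting with 0.01 phage per cell for 20 minutes, I'll calculate 1 − (supernatant titre / cell-free control titre).

If ΔwaaB resists and complementation restores infection, the wild-type route needs that galactose. If it stays sensitive, I have cleared only that sugar. Nobody knows how often phages switch routes, so I have to test ours.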